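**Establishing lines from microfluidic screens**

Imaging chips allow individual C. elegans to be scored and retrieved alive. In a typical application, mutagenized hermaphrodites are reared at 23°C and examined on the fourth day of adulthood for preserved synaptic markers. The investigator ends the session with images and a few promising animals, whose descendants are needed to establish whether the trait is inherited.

Preparation for breeding begins days before imaging. Expose the cohort to 25 µM FUdR from hour 48 to hour 72 after egg isolation, then return it to seeded plates lacking the drug. Image without azide at hour 144 and pair retrieved animals with Day 1 males. Avoiding FUdR to protect fertility can be counterproductive, because this pulse can make aged, mated worms more productive. The mechanism is unknown and the evidence sparse. Confirm the benefit by counting offspring from treated and untreated wild type, with and without mating, after passage through the chip.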